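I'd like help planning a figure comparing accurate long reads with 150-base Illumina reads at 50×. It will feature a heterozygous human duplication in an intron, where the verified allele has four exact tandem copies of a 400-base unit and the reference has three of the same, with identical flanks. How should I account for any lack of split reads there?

Explaining missing reads usually takes care, because sequences that are recovered badly look absent. Most unsupported duplications actually have distinctive junctions, probably poorly sequenced, which is why one normally measures distinctiveness and error-free junction coverage before blaming repeats.

For that mistake to arise, there must be a distinctive read to lose. Your extra unit is exact, and its join already occurs between the reference's copies. Every 150-base stretch of your allele therefore exists in the reference, and even perfect sequencing would give no split read. Use the standard explanation: draw both arrays with a read to scale, and state that the added copy creates no novel junction.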